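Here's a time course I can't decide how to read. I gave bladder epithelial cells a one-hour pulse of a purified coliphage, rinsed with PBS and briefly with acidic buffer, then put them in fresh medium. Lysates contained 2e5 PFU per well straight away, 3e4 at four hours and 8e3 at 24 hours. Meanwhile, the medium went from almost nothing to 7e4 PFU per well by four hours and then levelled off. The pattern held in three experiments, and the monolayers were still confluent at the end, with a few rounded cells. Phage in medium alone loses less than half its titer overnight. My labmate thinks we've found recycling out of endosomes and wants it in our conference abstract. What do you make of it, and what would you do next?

You have reproducible release of about a third of the cell-associated phage, but my first suspect is surface phage detaching. A brief acid rinse can leave plenty behind, and its release would give the same early rise and plateau. Recycling is plausible too. Leakage from dying or acid-damaged cells comes third, though a few heavily loaded cells could contribute.

Next, I'd pulse parallel wells at 4°C and 37°C, strip as usual, then chase each at both temperatures, sampling at 0, 15, 30, 60 and 240 minutes. Substantial release after a cold pulse points to surface carryover. Release that needs both a warm pulse and a warm chase supports export from inside. Measure LDH in the same medium and add a dead-cell stain to check for leakage.

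Because temperature also affects binding, include wells treated after the pulse with neutralising antiserum or a protease, washing it out before the chase. Test the protease and your acid buffer on free phage first, as tough capsids can survive both. If your phage binds a known receptor on these cells that comes in soluble form, try displacing it with an excess instead (for polysialic acid, three five-minute incubations at 1 mg/ml in medium at 37°C, then five PBS washes). This may not suit every phage, so check that cold-pulsed wells strip to background. If release persists with surface phage gone, look for labelled phage in Rab11 or transferrin-positive compartments and test whether dominant-negative Rab11 reduces it.

For the abstract, I'd write, "About 35% of cell-associated infectious phage was recovered in the medium within four hours, and we are testing whether this reflects endosomal recycling."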